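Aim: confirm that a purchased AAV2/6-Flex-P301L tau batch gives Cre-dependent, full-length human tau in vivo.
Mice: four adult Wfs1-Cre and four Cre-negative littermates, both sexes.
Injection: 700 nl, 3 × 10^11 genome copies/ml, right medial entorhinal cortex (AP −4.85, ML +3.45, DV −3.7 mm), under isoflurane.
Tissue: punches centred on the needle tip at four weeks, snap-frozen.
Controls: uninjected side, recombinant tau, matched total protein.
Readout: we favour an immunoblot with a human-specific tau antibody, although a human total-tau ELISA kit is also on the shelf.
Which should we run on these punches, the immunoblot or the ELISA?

The batch has to satisfy two conditions, dependence on Cre and production of full-length protein. Either assay could compare human tau between genotypes, but a total-tau ELISA counts any molecule carrying its two epitopes, so a truncated product could read the same as an intact one. A blot separates them by size.

I then ask whether anything besides recombination could put a band in the Cre-positive lanes. The injected side has a needle wound, with blood and mouse immunoglobulin whose heavy chain runs near tau and could be seen by an anti-mouse secondary. That would matter if the uninjected side were the only comparison. The Cre-negative littermates receive the same wound and virus, however, so such a band would appear in them too and could not pass as Cre-dependent expression. They also test for leak from the Flex construct. Endogenous mouse tau should be ignored by the human-specific antibody, and the uninjected tissue would expose any cross-reaction.

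The recombinant standard differs from brain-expressed tau in phosphorylation, so the expressed protein may run somewhat higher or more broadly. That is expected and should not obscure a substantial truncation, although a gel cannot exclude the loss of a few residues. Anaesthesia can also alter tau phosphorylation, but isoflurane given at surgery four weeks earlier is no concern for this readout.

Sensitivity is the ELISA's best argument. The injection delivers about 2 × 10^8 genome copies, and only the Wfs1-expressing cells in each punch should make the protein. Still, centring on the needle tip samples the most heavily transduced tissue, and four weeks allows tau to accumulate, so I think detection by blot is a reasonable expectation. Matched protein keeps the lanes comparable, and four mice per genotype allow for an imperfect injection in what is essentially a presence-or-absence test. A more precise concentration would leave the question of length unanswered.

Run the immunoblot on these punches, with the controls already planned.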